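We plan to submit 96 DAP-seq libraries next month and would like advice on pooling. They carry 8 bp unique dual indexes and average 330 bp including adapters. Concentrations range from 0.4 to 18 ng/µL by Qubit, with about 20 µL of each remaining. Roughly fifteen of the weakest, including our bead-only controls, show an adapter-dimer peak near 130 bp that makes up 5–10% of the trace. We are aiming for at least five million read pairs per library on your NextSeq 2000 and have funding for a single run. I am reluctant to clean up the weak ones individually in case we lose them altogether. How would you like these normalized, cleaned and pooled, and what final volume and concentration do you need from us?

Please pool first and clean afterwards, which protects the weak libraries. Book a P3 flow cell: its roughly 1.2 billion pairs comfortably cover your 480 million, whereas a P2 leaves you short.

1. Convert concentrations using 4.6 nM per ng/µL, giving about 1.8 to 83 nM.
2. Combine the fifteen dimer-containing libraries at 15 fmol each. That takes about 8 µL of the weakest and leaves enough for a second attempt.
3. Pool the others separately at 15 fmol each, diluting strong libraries so you pipette at least 2 µL.
4. Clean both subpools with 0.8× SPRI beads, eluting each in 25 µL of 10 mM Tris, pH 8.5.
5. Check the traces and repeat the cleanup if dimer exceeds about 0.5%. It clusters preferentially, and 5 to 10% by mass is already 12 to 22% of molecules.
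6. Quantify both, ideally by qPCR, and combine at a molar ratio of 15 to 81, weak to strong.

Keep the bead-only controls at full share, since every peak call depends on them. Aim to submit at least 25 µL at 5 to 10 nM in a low-bind tube, with the final trace and index sheet, and confirm the submission minimum when booking. Paired 50 bp reads with 1 to 2% PhiX suit most genomes.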